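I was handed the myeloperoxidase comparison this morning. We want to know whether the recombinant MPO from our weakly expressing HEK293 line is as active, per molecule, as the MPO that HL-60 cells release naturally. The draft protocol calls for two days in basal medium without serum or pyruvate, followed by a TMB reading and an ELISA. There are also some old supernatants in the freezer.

I should grow new cultures with catalase in the medium from the outset. Without it, hydrogen peroxide from the cells and from light exposure will kill some MPO, and my ELISA will include the dead protein. The weak expressor probably suffers most, so I could wrongly blame the recombinant enzyme. The damage is permanent, which rules out the old supernatants.

I'll restore the serum and pyruvate, since both scavenge peroxide, keep the flasks dark, and feed with fresh catalase medium daily. I can begin around 0.5 µM, but I need a titration to find one dose beyond which neither line improves. My controls will be both lines without catalase and untransfected HEK293 with it.

Each harvest gets 50 nM catalase and 1 mM PMSF before I spin it and freeze it at −80°C. Catalase would starve the TMB reaction of peroxide, so I must immunocapture the MPO and wash first. With separate ELISA wells and a shared standard, I'll compute 100 × active / total. I'll only suspect the protein if a gap outlasts saturating catalase.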